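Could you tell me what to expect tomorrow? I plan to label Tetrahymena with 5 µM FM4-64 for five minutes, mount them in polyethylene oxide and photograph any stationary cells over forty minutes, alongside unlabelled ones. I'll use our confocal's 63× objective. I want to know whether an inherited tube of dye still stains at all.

Your cells will have plenty of time to react to being restrained, and such reactions can pass for normal biology. Blood vessel cells, similarly, express plasmids poorly, probably because delivering DNA provokes their defences. In Tetrahymena, time under the coverslip brings apparent multivesicular phagosomes that gather FM4-64, so anyone measuring endosomes should select cells with few or none.

That only misleads when the identity of the stained compartment matters. For you, a glowing phagosome is as good a sign of working dye as a glowing endosome.

If the stock is good, expect red puncta, perhaps with larger bodies later. Photograph any healthy stationary cells, and compare them with the unlabelled ones at identical settings.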